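An incision assay is meant to tell me whether the repair enzyme APE1 can cut a particular kind of DNA damage. In standard buffer it readily cuts sites missing a base, but barely touches those carrying a peptide. With little magnesium and slightly acidic pH, it does cut them, slowly. The reason is unknown.

What I take from this reading is that a standard condition may have been made for only one of the things I'm comparing. The other then looks worse than it is.

Now for the job on my desk.

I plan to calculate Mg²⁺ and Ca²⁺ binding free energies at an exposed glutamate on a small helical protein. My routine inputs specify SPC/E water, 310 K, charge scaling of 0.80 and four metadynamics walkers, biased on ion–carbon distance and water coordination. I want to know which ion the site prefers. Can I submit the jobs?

Again I have two different candidates and one inherited condition. My ions correspond to the two kinds of damage, and 0.80 to the standard buffer. The enzyme can't tell me which ion will suffer, but acetate binding does: 0.80 is acceptable for magnesium and underbinds calcium, probably because calcium keeps more of its charge when coordinated. I could credit my glutamate with about 3 kJ/mol of magnesium preference that it doesn't have.

So the jobs must wait. Unlike a buffer, the factor is a model parameter, and I must choose it by agreement with experiment. I'll first run each ion with acetate, starting at 0.80 for Mg²⁺ and 0.85 for Ca²⁺, with the partner scaled alike and the box neutral. Once both standard binding free energies fall within their experimental ranges, I'll submit the protein and report its selectivity beside acetate's.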